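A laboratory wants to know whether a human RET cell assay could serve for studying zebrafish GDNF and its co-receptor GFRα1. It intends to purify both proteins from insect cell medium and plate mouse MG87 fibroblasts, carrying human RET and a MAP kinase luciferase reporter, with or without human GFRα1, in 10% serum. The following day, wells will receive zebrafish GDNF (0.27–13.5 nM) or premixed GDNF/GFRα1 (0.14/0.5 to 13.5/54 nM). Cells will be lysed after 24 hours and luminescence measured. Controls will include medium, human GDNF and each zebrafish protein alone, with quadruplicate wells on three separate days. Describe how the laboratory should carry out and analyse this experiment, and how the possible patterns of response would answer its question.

The most plausible route to a wrong answer despite sound controls would be luciferase induction that bypasses RET. Many fibroblast receptors feed MAP kinase, insect cell preparations can carry impurities, and both lines express RET. However, an active impurity should also stimulate when its protein is added alone. To escape detection, the effect would have to require both zebrafish proteins, or GDNF plus human GFRα1, while using another receptor. GDNF/GFRα1 can signal through partners such as NCAM, but a strong response by that route is unlikely in fibroblasts engineered to express RET. Parental reporter cells or a RET inhibitor would offer optional confirmation.

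A false negative could arise if the fish proteins were misfolded or unstable at 37 °C, which human GDNF would not reveal. Secretion and disulphide stabilisation favour activity, and the dose range tolerates considerable loss, so this matters mainly if nothing responds.

The experiment can proceed as planned. Cells should be plated evenly, with serum and protein buffer matched across wells and single proteins tested up to their highest mixture concentrations. Quadruplicates should be averaged and expressed as fold induction over medium for each line and day, with the three days serving as replicates. Dose curves should yield an EC50 only where they plateau. Human GDNF should stimulate the GFRα1 line and have little effect on the other.

A dose-dependent response to the mixture in cells lacking GFRα1, with neither protein active alone, would show that the zebrafish pair activates human RET and that the assay is suitable. A response to zebrafish GDNF alone only in the GFRα1 line would show that it also uses the human co-receptor. That response without mixture activity in RET-only cells would point to inactive or incompatible soluble zebrafish GFRα1. No zebrafish response would call for checking protein quality before concluding species incompatibility. Activation by the pair is the likeliest outcome.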